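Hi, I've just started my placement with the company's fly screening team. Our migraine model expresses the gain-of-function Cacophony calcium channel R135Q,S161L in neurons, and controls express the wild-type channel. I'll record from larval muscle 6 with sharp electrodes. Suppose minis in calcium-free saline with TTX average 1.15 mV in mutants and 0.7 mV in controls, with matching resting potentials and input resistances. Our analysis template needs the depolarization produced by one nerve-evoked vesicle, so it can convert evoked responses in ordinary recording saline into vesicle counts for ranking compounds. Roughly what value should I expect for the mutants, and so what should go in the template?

Dividing an evoked response by the mean mini works when each mini is one vesicle and spontaneous vesicles resemble evoked ones. That is reasonable for your controls, but it needs a closer look in a mutant that disturbs presynaptic calcium handling.

Your matching resting potentials and input resistances argue against a passive muscle explanation for the 64% increase. The mutants could have fuller vesicles or more glutamate receptors, in which case 1.15 mV would be the right divisor. However, the altered protein is a neuronal calcium channel, whose most direct effect is on how vesicles are released. Larger individual quanta would require an additional change, whereas several normal vesicles fusing nearly together would raise the mean through release alone. A muscle recording could easily register that as one mini.

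It is tempting to think your saline excludes this. TTX blocks action potentials, though, without stopping spontaneous fusion, and removing bath calcium does not immediately empty intracellular stores. A terminal that has developed with overactive channels could still produce local calcium bursts that release vesicles together. Large minis persisting under these conditions therefore do not establish that one vesicle has a larger effect. Ordinary saline may shift the amplitude somewhat, but should do so in both genotypes.

The choice matters because dividing by 1.15 instead of 0.7 lowers vesicle counts by about 39%. A fixed divisor would preserve the order of compounds, but could conceal excess release in the mutants and misrepresent rescue to control levels.

Expect about 0.7 mV per evoked vesicle in the mutants, and enter 0.7 mV. I think this more likely than not, since the larger minis risk including multivesicular events, but your averages cannot prove it. Before reporting absolute counts, verify it in both genotypes by stimulating in calcium low enough that most trials fail and measuring the unitary successes.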